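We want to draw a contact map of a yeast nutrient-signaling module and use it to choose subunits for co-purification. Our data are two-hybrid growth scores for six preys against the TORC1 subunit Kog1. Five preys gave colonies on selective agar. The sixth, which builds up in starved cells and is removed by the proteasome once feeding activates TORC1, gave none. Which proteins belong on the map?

Equating no growth with no contact fails when a partner is missing. Colonies require prey, binding and cell division. Nutrients remove this prey, and enough rapamycin to save it stops division. Therefore, block destruction downstream, at the proteasome.

Retest on agar containing 75 µM MG-132, 0.5% DMSO and, for uptake, 0.003% SDS. Standard reporter yeast can grow there in three days at 30°C. Add a provisional contact if the pair beats a negative control under selection while matching it without selection. The dose is unoptimized, so confirm prey accumulation by immunoblot.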